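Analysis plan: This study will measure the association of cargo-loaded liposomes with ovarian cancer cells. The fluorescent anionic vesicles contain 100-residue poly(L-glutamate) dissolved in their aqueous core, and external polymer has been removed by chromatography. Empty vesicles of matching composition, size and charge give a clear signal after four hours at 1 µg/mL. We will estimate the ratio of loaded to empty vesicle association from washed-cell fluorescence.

Both preparations will be tested at the established 1 µg/mL. Poly(L-glutamate) can suppress association when densely end-grafted to the outer surface, where it probably forms a brush that impedes cell contact. Here it is enclosed in the core and the exterior remains bare, so no dose increase is planned.

We will subtract untreated-cell autofluorescence, correct for each preparation's brightness and divide the loaded value by the empty value. The ratio will be reported with its uncertainty across independent experiments, as a measure of surface binding and uptake combined.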